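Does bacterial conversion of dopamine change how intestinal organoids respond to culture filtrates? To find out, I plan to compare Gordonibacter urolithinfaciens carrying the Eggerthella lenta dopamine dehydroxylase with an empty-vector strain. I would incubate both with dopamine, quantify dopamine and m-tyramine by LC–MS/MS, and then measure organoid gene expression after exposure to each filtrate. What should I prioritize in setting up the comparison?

Build the converting strain with all of dadhA–I plus dadR and dadS. Subunits and regulators alone are inactive in G. urolithinfaciens, which does not replace the enzyme's accessory functions. With that smaller insert, you would compare two nonconverting strains and might wrongly decide that conversion has no effect on organoids.

Leave in the helicase-domain and hypothetical genes, because dropping either abolishes activity. Quantify m-tyramine beside the donor and your empty-vector control, then treat the organoids with matched filtrates from the full-cluster and empty-vector cultures.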